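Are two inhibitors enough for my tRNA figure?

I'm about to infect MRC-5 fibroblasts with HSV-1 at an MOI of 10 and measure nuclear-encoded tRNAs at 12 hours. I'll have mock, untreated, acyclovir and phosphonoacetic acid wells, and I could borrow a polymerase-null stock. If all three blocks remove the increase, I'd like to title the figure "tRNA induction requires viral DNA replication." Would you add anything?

Stacking polymerase blocks is the standard design, but all three have the same weakness: they cut viral RNA along with viral DNA. They do remove tRNA induction under your conditions, and your title would still be wrong. HSV-1 lacking the transcriptional regulator ICP4 doesn't replicate either, and it induces tRNA about as strongly as wild type. It keeps a few times more viral RNA than the polymerase-null, which is most likely what makes the difference.

Borrow an ICP4 mutant and run it in parallel. For every condition, drug wells included, get genome copies by qPCR, precursor tRNA (which moves much more than mature tRNA) and total viral RNA. For the last, put ERCC spike-ins into 500 ng of RNA before ribodepletion and sequencing, then report viral reads per million spike-in reads.

Don't read a negative from that mutant as dependence, since it is short of early and late proteins and makes severalfold less RNA than wild type. If it induces without genome amplification, use the title "tRNA induction is sensitive to polymerase blockade but does not require replication."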